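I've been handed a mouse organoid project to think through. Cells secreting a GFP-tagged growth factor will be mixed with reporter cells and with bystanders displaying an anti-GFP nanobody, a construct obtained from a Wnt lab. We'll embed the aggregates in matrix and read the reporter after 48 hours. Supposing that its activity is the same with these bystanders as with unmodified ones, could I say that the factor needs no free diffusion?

That argument has an unmeasured middle step, in which a device proven on one protein actually removes another. A common tag makes this plausible without making it certain. If removal fails, equal responses are expected however the signal travels.

Our bystanders might display plenty of nanobody and leave the factor untouched, so that I would wrongly rule out diffusion. I have no evidence either way for organoids. But in C. elegans, muscle Morphotrap catches Wnt and fails to collect visible EGL-17::YPET, and with no known cause I can't assume that we're exempt.

I couldn't make the claim from the reporter alone. I'll need images showing factor on nanobody-bearing bystanders but not unmodified ones, and less factor on reporter cells at equal distances from producers. Failing that, I'll try bystanders expressing the factor's own receptor isoform, checking whether it changes their behaviour. This works in the worm with EGL-15(5A), though about half the target cells still migrate correctly. Since a little remaining ligand may suffice, I'll report any unchanged response alongside the depletion that I actually measure.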